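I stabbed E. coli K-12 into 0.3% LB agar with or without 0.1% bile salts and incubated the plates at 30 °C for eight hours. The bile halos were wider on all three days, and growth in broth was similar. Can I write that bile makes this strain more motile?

For now, write that spreading increased for an unresolved reason. As little as 0.1% bile salts can weaken this gel, which could widen halos without any change in the bacteria.

Grow cultures to mid-log phase with and without bile, wash gently, stab immediately into identical bile-free plates, and measure early. Both groups then face the same resistance. Equal halos would be inconclusive, because a response may wear off after washing. Therefore, also film cells kept in each broth, and rest your claim mainly on their speed and the proportion swimming.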